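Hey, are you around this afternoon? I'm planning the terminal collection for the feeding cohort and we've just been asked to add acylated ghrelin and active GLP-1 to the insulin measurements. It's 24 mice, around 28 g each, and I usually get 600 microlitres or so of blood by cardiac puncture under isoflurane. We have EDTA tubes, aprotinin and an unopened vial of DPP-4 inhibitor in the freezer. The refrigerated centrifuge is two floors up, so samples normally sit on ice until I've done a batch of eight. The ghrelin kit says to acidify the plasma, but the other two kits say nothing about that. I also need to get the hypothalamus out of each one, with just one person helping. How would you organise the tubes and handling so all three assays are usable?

I'd collect one inhibited tube per mouse and split the plasma, acidifying only the ghrelin aliquot. Get some AEBSF, because aprotinin won't reliably protect ghrelin's acyl group.

Prechill EDTA tubes with DPP-4 inhibitor (typically 10 µl/ml blood) and fresh AEBSF (1 mg/ml final), checking kit compatibility, as AEBSF can disturb some assays. Borrow a minicentrifuge and spin immediately, about five minutes at 2,000 g, kept cold. Otherwise, take iced batches of three upstairs within 20 minutes.

Expect 250 to 300 µl plasma. Allow roughly 60 for ghrelin, adding 3 µl of 1 M HCl unless the kit differs, 25 for insulin and the rest for GLP-1. Freeze on dry ice.

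You bleed and immediately dissect and freeze the hypothalamus while your helper handles plasma. Alternate treatment groups and keep anaesthesia time constant.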